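Dear colleague,

A Rhodococcus that pours out iron-capturing compounds on glucose can yield next to none on succinate. Other soil bacteria do well on succinate, so a survey using only that food puts a gifted strain near the bottom.

Similarly, an antibody left on ice with the death protein BAK blocks the human form but seems to ignore the mouse form. Mouse binding is slower, possibly because a loop must shift, and warmth reveals it. Each routine suits one candidate and conceals another's ability.

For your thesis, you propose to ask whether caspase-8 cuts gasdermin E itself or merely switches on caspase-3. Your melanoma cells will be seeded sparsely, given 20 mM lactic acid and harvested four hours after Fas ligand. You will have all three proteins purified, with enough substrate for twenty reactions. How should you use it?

Reach for the usual recipe, and pH 7.4 becomes your succinate or your ice. Caspase-8 will look poor, and you may call its action indirect without ever reproducing the cells' acidity.

It happens to cut gasdermin E much better at pH 6.5, sharing Asp270 with caspase-3 and seemingly bypassing it in acidified cells. We have only blots, and no mechanism. Spend six reactions on 2 µM substrate, with and without 100 nM caspase-8, at pH 7.4, 7.0 and 6.5. Add caspase-3 at both extremes, plus inhibitor and D270A controls at 6.5, which should give no fragment. Save the rest until you have measured your stimulated cells' internal pH, and run those reactions there.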